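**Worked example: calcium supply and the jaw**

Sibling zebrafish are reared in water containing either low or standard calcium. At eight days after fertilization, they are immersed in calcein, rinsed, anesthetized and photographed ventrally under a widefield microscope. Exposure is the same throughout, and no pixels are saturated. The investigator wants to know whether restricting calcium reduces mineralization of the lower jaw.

The natural first move is to outline the stained jaw elements and subtract nearby background from their mean intensity. Here that is correct. From roughly four weeks of age, such outlines also capture breeding tubercles, whose dead caps bind calcein and are periodically shed. Eight-day larvae have not formed these structures, so there is nothing of that kind to exclude.

Use the same landmarks in every image, obtain one corrected value per larva, and compare the treatments with rearing dish as the replicate. Report body length too, since delayed development also delays ossification.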